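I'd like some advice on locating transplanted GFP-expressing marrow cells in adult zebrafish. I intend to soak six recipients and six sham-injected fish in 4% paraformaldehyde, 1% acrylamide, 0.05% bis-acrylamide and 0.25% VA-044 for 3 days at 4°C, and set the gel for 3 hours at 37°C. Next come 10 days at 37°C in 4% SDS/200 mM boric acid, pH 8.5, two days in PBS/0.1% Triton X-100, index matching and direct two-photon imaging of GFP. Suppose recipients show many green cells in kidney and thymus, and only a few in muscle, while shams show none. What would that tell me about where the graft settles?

If this map turned out wrong despite clean shams, the likeliest blind spot would be missing cells, since shams only test for false positives. Ten days in warm SDS could denature or extract GFP. However, GFP is a very stable protein, fixation and the gel anchor it, and 37°C at pH 8.5 is compatible with retaining useful fluorescence. More decisively, your many green kidney and thymus cells would show that it survived. To create the pattern artificially, processing would have to erase most donor cells in muscle while sparing those in both organs. Some dim cells may be lost, but such strong selectivity is unlikely.

Uneven optical access is the other possibility. Melanin and residual blood pigment can hide cells even after clearing. Yet the kidney is particularly pigmented and deep, while much of the muscle is accessible, so this would more likely understate kidney enrichment than invent it. Seeing occasional muscle cells also shows that detection works there.

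You could reasonably conclude that GFP-expressing donor cells and their progeny reside mainly in kidney and thymus at the time sampled. That fits the biology, since kidney marrow is the adult blood-forming site and the thymus receives lymphoid progenitors. The few muscle cells could be circulating or tissue-resident leukocytes and need not indicate muscle engraftment. Compare counts per imaged volume, bearing in mind which lineages your promoter labels. Distinguishing initial homing from later expansion, or demonstrating durable stem cell engraftment, would require additional time points.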